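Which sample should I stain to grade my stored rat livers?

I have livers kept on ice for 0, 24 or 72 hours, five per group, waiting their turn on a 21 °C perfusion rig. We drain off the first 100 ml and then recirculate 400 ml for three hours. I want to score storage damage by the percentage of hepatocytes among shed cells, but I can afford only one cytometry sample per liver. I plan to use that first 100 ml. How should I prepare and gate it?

Best answer: Spend your one sample on the recirculated perfusate instead. Mix the reservoir at three hours and collect it before any fresh flush.

The first effluent can rank your stored groups backwards. Severely injured livers give up their intact hepatocytes later in perfusion, so their initial share can be roughly eightfold lower than that of moderately injured ones. Your 72-hour organs could look almost healthy. The reservoir accumulates that later release.

Within an hour, pellet the cells at 200 g and stain for ASGR1, CD45 and SE1. Gate whole nucleated cells and count those positive for ASGR1 and negative for the other two as presumed hepatocytes. Calculate 100 × hepatocytes / all nucleated cells. Give absolute counts too, because total shedding falls with injury. Use the same duration and pressure limits throughout.

The evidence is limited, so confirm that your share rises with aspartate aminotransferase and falls with bile output and oxygen uptake. Use it to rank groups, since there is no viability cutoff for a single liver.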